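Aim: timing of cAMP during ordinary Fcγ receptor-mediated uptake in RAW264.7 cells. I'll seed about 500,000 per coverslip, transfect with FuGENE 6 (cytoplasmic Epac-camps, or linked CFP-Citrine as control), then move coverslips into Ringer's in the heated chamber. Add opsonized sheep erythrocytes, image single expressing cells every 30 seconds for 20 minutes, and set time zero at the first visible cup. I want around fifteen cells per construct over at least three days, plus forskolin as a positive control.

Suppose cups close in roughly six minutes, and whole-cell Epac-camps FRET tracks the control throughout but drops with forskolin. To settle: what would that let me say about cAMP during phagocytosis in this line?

If your conclusion later proved wrong despite good controls, I would look first at the averaging. Forskolin shows that the sensor responds to a large, cell-wide rise, and the linked pair tracks optical artefacts, but neither shows that you could detect a small local event. If the cup holds roughly 5 to 10% of the sensor, a 10% FRET change there becomes only 0.5 to 1% across the cell, which could easily be lost. A burst lasting seconds could also fall between frames. These are realistic limits on saying that cAMP never changes, but they would not hide a substantial, sustained global rise, since you have about twelve frames during cup closure.

The other step your controls share is transfection. Plasmid DNA can activate macrophages, and both constructs would carry that effect equally. To mislead you, though, it would have to abolish a normal cAMP response while leaving both engulfment and the forskolin response intact. Closure in about six minutes is ordinary for these targets, and you are timing cells that actually eat from their own first cup, so a lower binding frequency would matter little. Buffering by the sensor could blunt small transients in very bright cells, but is unlikely to erase a sustained rise at moderate expression. I don't think transfection changes the reading.

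You could say that Fcγ receptor-mediated uptake in these RAW264.7 cells proceeds without a detectable change in whole-cell cytoplasmic cAMP, sampled every 30 seconds through cup formation, closure and the rest of the recording. The forskolin response shows that the sensor was working and was not already saturated, so this is a meaningful negative result. Express your detection limit as a fraction of that response. Whether cAMP rises locally at the phagosome remains open, and you could examine that by comparing cup regions with the rest of the cell in the same images.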